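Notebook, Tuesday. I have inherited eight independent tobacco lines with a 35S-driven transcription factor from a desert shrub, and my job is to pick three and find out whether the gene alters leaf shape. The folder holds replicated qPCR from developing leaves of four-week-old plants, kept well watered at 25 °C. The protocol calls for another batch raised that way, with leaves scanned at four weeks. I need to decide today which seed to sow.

Do I need more expression data first? I would if these plants were facing drought or salt, since a 35S transcript can fall during treatment and hide a benefit. In that case I would choose on levels in treated plants. But this batch stays watered at 25 °C, just like the plants sampled for RNA, so the existing numbers apply.

I will sow the three lines with the lowest ΔCt alongside wild type, randomize the pots, and compare length-to-width ratios at the same leaf position, treating each plant as one replicate.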